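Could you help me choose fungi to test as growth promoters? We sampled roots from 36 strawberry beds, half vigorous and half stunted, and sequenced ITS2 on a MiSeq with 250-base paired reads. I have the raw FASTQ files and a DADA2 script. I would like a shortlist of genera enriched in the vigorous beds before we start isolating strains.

First make sure your candidates reach the table. In some fungi, including Trichoderma, quality collapses mid-read, so DADA2's filtering and merging can erase even a dominant genus.

Remove primers and read-through, then run every sample through paired-end Trimmomatic with SLIDINGWINDOW:5:20 to cut off the bad tails. Filter surviving pairs with truncLen=0 and maxEE=c(2,2), learn errors, denoise and merge.

Nobody knows how many fungi are affected, so compare genus counts with an untrimmed run, watching also for long amplicons that lose their overlap. Then rank genera by enrichment.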